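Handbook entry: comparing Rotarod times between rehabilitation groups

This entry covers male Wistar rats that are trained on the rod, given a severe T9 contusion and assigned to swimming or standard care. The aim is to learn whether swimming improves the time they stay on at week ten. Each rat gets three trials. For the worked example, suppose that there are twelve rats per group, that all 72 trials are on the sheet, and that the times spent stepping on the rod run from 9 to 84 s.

Use ordinary latency scoring for a sheet like this one.

1. **Look at the lowest single trials before averaging.** After severe thoracic contusion, some trained male Wistar rats do not grasp the rod with their forepaws. This can affect a third to a half of them, and they may be unwilling or unable. Scored as 0 s, they look exactly like rats that try and fall at once. Here the shortest trial involves 9 s of stepping, so every trial was an attempt.

2. **Confirm that the sheet is complete.** A lack of zeros would mean little if failed placements had been discarded. Two groups of twelve rats with three trials each give 72 trials, and all 72 are present.

3. **Keep every time, including the shortest.** A rat that steps for 9 s and falls has shown poor performance, which is what the test is meant to measure. Removing it would overstate its group's recovery.

4. **Average the three trials for each rat.** Treatment was assigned to animals, so the sample size is twelve per group. Repeated trials improve the estimate for a rat but do not count as extra rats.

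5. **Run the planned comparison.** Plot the individual rat means and give the difference between swimming and standard care with its confidence interval. This shows both the size of any benefit and how precisely it is known.

6. **State that all rats attempted all trials.** Readers can then see that analyses with and without non-attempts would use identical numbers. Retries and checks for refusal have no purpose here, since there is no non-attempt to explain.

Report the plain latency comparison, with all 24 rats included, as the week-ten result.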